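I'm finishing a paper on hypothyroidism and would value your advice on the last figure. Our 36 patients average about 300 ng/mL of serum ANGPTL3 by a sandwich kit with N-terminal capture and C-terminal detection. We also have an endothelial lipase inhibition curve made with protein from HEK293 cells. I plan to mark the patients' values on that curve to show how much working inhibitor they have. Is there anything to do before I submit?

Keep those values off the curve. Your recombinant protein is mostly active trimer, whereas serum ANGPTL3 appears to be mostly inactive full-length monomer. Your kit counts both, probably overstating trimers more than twofold.

Remeasure using one N-terminal monoclonal for both capture and detection, calibrated with verified trimer. Captured monomers have no epitope left to detect. Confirm one early peak in size-fractionated serum, which should grow with a wild-type spike but barely change with monomeric L124A. Evidence for monomer predominance is limited, so report your patients' trimer and total concentrations together, without claiming percentage inhibition.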